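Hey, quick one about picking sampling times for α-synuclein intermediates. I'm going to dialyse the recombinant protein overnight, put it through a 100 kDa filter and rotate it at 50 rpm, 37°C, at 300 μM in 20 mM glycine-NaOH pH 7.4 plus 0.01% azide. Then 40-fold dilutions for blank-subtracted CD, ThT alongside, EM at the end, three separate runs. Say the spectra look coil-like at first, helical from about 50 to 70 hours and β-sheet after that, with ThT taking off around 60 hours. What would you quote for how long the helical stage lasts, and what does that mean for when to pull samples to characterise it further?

Following the protein from the start, dialysis removes salts and the 100 kDa filter retains large aggregates, along with some monomer. Provided that 300 μM is measured after filtration, those losses do not affect the interpretation. During rotation, the protein distributes among monomer, oligomers, fibrils and surface deposits. Dilution then gives 7.5 μM for CD, which averages over whatever remains suspended.

That sampling could lose something, since fragile oligomers may dissociate and large aggregates may settle or scatter light. These effects would have to be substantial to move the window by many hours. Dissociation should mainly restore coil, and settling should matter most late, so neither readily creates a temporary helical stage. Clear minima near 208 and 222 nm, with a positive band in the low 190s if accessible, would support helix over a simple coil and sheet mixture. Gentle mixing and a short, fixed delay before reading should suffice.

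The medium could also influence which forms appear. Salt changes α-synuclein aggregation, and glycine buffers poorly at pH 7.4, so the timing or even the intermediate might differ in physiological saline. That limits extrapolation, but it does not change a sampling schedule for this same preparation.

The helical stage can therefore be quoted as roughly 20 hours, from about 50 to 70 hours under these conditions, with precision set by the sampling interval and the spread between runs. This describes the population rather than the lifetime of an individual oligomer. Pull the main samples at about 55 hours, when helix is established but ThT is still low. Samples at 60 to 65 hours will capture conversion and probably contain some fibrils, while roughly 40 and 80 hours provide coil and sheet comparisons. Because lag times vary, confirm each pull by CD and ThT and characterise it promptly.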